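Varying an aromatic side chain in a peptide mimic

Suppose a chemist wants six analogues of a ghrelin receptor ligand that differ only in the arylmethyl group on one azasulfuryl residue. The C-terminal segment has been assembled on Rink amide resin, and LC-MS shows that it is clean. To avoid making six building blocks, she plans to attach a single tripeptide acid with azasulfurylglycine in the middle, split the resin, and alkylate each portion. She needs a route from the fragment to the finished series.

The route depends on masking the sulfonyl-bound hydrazide nitrogen before the acid is activated. If it carries hydrogen, the fragment can break apart, and most chains may receive only its N-terminal residue. Omitting base is no safeguard, because diisopropylcarbodiimide (DIC) can cyclize such fragments to sulfahydantoins. Deprotonation of this nitrogen is the suspected cause, although the mechanism is unproven and experience is limited to one peptide family.

The following steps run at room temperature except where indicated.

1. Build the fragment as a tert-butyl ester bearing N-terminal Alloc, which withstands both Fmoc removal and alkylation.
2. Mask the nitrogen with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane, allowing 1 hour at 0 °C and 18 hours at room temperature. Plan on recovering roughly 70% after chromatography.
3. Convert the ester to the acid in 1:1 TFA/dichloromethane over 1.5 hours.
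4. Shake the resin with acid, DIC and HOBt (1.25 equivalents each) in DMF for 18 hours. Cap with acetic anhydride before unmasking.
5. Apply 20% piperidine in DMF for two 30-minute periods.
6. Treat each portion with 40% aqueous tetraethylammonium hydroxide and its arylmethyl bromide (3 equivalents each) in DMF for 18 hours. Expect half to three quarters to be monoalkylated and up to about a tenth dialkylated.
7. Remove Alloc with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF, twice for 2 hours. Wash with 0.5% sodium diethyldithiocarbamate so that elongation proceeds properly.

Examine cleaved samples by LC-MS after coupling and alkylation, since the Kaiser test cannot distinguish intact from shortened chains. A shortened chain retains Alloc and falls below the unsubstituted target by 94 Da plus the fragment's C-terminal residue mass. Any sulfahydantoin should be in the filtrate, 18 Da below the unsubstituted acid. Weigh the unalkylated peak against the dialkylated one before repeating an alkylation.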